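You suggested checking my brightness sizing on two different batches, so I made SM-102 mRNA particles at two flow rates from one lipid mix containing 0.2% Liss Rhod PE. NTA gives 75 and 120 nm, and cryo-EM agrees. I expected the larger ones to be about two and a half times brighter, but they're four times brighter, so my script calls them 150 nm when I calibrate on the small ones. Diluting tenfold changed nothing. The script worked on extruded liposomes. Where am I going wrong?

Your script is almost certainly assuming that brightness scales with surface area, whereas your LNPs scale with volume. The diameter ratio is 1.6, which gives 2.56 when squared and 4.1 when cubed, just what you measured. Taking the square root of four is what produces 150 nm.

The area rule worked for extruded liposomes because their lipid is all in a shell around water. SM-102 particles have lipid throughout, so at a fixed 0.2% label, four times the lipid means four times the dye on average. Although Liss Rhod PE is a phospholipid, it is anionic, so it is probably captured inside with the mRNA while the ionizable lipid is cationic during acidic mixing.

Change the calculation to d = 75 nm × (I / Iref)^(1/3), where I is the background-subtracted integrated spot intensity and Iref is that of your small batch. The large batch then comes out at 119 nm. With cryo-EM confirming the sizes and dilution ruling out overlapping spots, there is no reason to remake anything.

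A few things will help before you rely on it:

- Test a third batch, around 95 nm, from the same lipid mix. It should be about twice as bright as the 75 nm batch. Compare median intensities with number-based median diameters, since a few large particles can dominate the mean.
- Check the distribution widths against your existing cryo-EM images before sizing individual particles. Expect volume scaling within a batch too, but confirm it for SM-102, since batch averages follow volume wherever the dye sits, simply by mass balance. If the cube root makes your distributions too narrow, fit the exponent by matching brightness and diameter percentiles.
- Watch the detection threshold. A 40 nm particle will be only about 15% as bright as your reference, so the small end is easily lost.

Keep the exponent as a setting in the script, with two for unilamellar liposomes and three for these LNPs, and recalibrate whenever you change the dye, lipid composition or RNA loading.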